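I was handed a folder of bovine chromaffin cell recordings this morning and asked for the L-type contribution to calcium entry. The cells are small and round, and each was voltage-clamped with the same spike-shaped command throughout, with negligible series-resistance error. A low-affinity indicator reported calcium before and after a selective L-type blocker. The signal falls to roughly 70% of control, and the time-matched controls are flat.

Could the drug have changed the spike? In proximal apical dendrites of mouse layer-5 neurons, T-type blockers can shrink it, while N-type block can widen it through lost BK potassium current and raise calcium. Labs report mixed results, so anyone using unclamped cells should check local voltage for each drug, retesting with BK already blocked if the spike widens early.

These cells are adequately clamped, though, so their waveform is fixed. I'll calculate 1 − drug/control per cell and report an L-type share of about 30% for this command.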